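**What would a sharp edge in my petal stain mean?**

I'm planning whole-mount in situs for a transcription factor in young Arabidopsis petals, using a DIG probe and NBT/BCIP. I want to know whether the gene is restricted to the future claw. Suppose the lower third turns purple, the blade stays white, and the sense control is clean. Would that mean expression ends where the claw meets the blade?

**Best answer**

It would mean that the lower third expresses your gene. To say where expression ends, you need another step, because a colour stain can give a shorter domain than fluorescence.

This happens with SPCH in Callitriche japonica leaf primordia. Colour appears only at the very base, whereas tyramide fluorescence with clearing and confocal imaging also picks out apical cells, overlapping the MUTE domain. Sensitivity, stage or other protocol differences could be responsible. For your gene in petals, treat it as a risk to check:

1. Collect one batch of petals of matching size. Prepare and hybridize them according to the fluorescence protocol, all with the same DIG-labelled antisense probe. Carry sense-probe petals alongside.
2. Separate them only when you reach detection. One portion gets your normal colour development, one gets longer development, and one gets fluorescence. Each needs its own sense control. This late split matters most, as it keeps stage and hybridization from confusing the comparison.
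3. For fluorescence, use mouse anti-DIG and goat anti-mouse antibodies, followed by Alexa Fluor 488 tyramide amplification. Leave the tissue for two days in 1% Calcofluor White in ClearSee, then image by confocal. Copy all of this before adjusting any part.
4. Compare the distal limits. Accept fluorescence only as clustered granular dots that the sense petals lack.

Whichever method you use, report an empty blade as having no detectable signal, since fluorescence can miss expression too.

If all three limits coincide, your normal stain places the edge as well as fluorescence for this probe, stage and preparation, so keep it. If longer development brings up the same extra cells as fluorescence and its control stays white, that cheaper change may be enough. If blade cells appear only by fluorescence, detection or imaging is implicated, and you should draw the boundary from the confocal images.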